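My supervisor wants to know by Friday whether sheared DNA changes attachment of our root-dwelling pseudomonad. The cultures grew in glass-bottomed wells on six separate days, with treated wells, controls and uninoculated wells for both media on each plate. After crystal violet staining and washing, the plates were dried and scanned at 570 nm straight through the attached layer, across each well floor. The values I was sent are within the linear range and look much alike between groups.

My first question is whether any bound dye could have escaped measurement. That happens when stain is extracted in ethanol and only the liquid is read. A treatment can make the layer retain more dye, so similar extracts can come from differently stained biofilms. With such data I would elute the same wells again in 10% acetic acid and measure that fraction too.

These plates, though, were read through the stained layer itself. Nothing had to come off the glass, and tightly held dye was in the light path along with the rest. Unequal release cannot affect the comparison, so an acid elution has nothing to correct.

I'll do the ordinary analysis. I'll average each scan, subtract the matching uninoculated value and calculate treated minus control for each day. Those six differences give me a mean and a 95% confidence interval. If the interval excludes changes we would care about, I'll report that staining of the well floor was essentially unchanged. I'll describe it as staining, since crystal violet binds matrix as well as cells.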